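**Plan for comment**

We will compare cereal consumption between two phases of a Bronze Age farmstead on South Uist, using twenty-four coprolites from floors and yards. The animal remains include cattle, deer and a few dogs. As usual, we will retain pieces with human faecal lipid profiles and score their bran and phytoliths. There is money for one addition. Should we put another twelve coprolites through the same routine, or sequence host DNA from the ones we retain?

**Review**

Spend it on host DNA. Your comparison requires human producers in both phases, and lipids alone do not secure that. On British settlements of this period, coprolites that pass as human chemically can prove to hold a great deal of dog DNA and very little of ours. They are possibly dog droppings, though consumption of dog or contamination could give that result too. If one phase included more dog droppings, an apparent change in cereal eating could reflect what the animals were fed. Twelve extra specimens would carry the same ambiguity.

Please amend the plan as follows. Reserve a portion from the centre of every retained piece, with no exemption for a convincingly human appearance. Ideally it should be a split of the powder used for lipids, which lets you see whether the two methods conflict on identical material. Add sediment from immediately beside each find, plus a blank. Request shotgun sequencing at an initial 2–4 million reads apiece. Set the dog and human counts for each coprolite against those from both controls, and look for ancient damage in each species' reads.

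Agree on the interpretation beforehand. A piece with damaged human sequences and little dog keeps its human attribution. Treat dog sequences as suggesting contamination when they show no damage or the blank has comparable levels. Where yard soil and coprolite are similarly rich in dog, mark the producer unresolved, since the yard may contain faeces itself. Where host sequences are too sparse, flag the identification as based solely on lipids.

The result that most affects your comparison is damaged dog DNA standing far above both human DNA and the controls. Present those pieces as possibly canine, with both analyses shown, and remove them before calculating cereal frequencies for either phase.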